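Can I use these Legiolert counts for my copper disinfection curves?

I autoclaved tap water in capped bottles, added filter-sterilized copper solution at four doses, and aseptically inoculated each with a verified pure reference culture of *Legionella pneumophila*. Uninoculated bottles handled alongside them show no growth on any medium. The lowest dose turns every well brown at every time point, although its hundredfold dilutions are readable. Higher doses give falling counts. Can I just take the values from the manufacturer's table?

Yes. Brown wells mislead when other bacteria grow in them, as can happen in plumbing, where one colonized outlet may saturate tray after tray while another gives true positives. Those samples need random positive wells confirmed from each tray. Your bottles began sterile and received a single verified organism, so there is no resident population to imitate it. Read the most probable number from the trays that are in range, multiply by the dilution factor, and plot your curves. Treat any saturated tray without a readable dilution as a lower bound.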